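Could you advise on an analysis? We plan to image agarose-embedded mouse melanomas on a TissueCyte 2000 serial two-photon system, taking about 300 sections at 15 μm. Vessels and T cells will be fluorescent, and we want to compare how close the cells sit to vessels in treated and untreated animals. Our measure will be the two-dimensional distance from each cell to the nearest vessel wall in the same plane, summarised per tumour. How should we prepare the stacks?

A hasty answer would declare these distances unreliable until the whole stack had been straightened, and would cost you work that changes nothing. Agarose-embedded tumour stacks from the TissueCyte 2000 do shift sideways, by up to a few hundred microns between the first and last planes. That matters for angles, paths and shapes followed through many sections, where embedded spherical beads are needed to tell shift from anatomy.

Each of your distances begins and ends in one plane. Moving that plane carries the cell and vessel together, so the offset cancels whatever produced it.

Stitch the planes as you normally would, and segment vessels and T cells with the same settings in both groups. Compute a two-dimensional distance transform of each vessel mask, which gives every pixel's distance to the nearest vessel. Read it at each cell centre and convert pixels to microns. Take the median for each tumour, describe it as an in-plane distance, and compare groups with the animal as the unit. Go ahead with the stacks as acquired.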